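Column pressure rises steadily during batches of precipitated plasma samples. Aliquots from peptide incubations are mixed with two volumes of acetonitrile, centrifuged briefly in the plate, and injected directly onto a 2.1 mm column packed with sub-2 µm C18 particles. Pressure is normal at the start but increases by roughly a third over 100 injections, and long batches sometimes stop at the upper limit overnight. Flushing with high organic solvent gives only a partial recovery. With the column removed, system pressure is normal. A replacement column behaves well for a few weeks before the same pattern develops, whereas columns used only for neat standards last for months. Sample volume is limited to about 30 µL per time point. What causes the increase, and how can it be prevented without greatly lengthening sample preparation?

The likeliest cause is residual protein and fine precipitate blocking the inlet frit. Two volumes of acetonitrile leave some protein behind, and a brief spin leaves fines suspended. Plasma lipids probably contribute, which would explain the partial recovery with organic solvent.

I would make these changes together:

- Add 90 µL of cold acetonitrile to each 30 µL aliquot and mix thoroughly. Check recovery once, since peptides can coprecipitate, and try 1% formic acid or methanol if it drops.
- Spin for 10 to 15 minutes at 3,000 to 4,000 g and 4 °C, within the plate's rating.
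- Transfer about 70 µL to a clean plate so the needle cannot touch the pellet. If you dilute with water, spin again.
- Fit a 0.2 µm inline filter and a guard column.
- End each gradient with one to two minutes at 95% organic.

If pressure rises again, replace the filter first. An immediate drop confirms particles, whereas a drop only after changing the guard suggests adsorbed protein or lipid. For persistent particles, use a low volume precipitation filter plate, and for lipids, a phospholipid removal plate. Either takes about five minutes but needs a recovery check.

Your old columns may recover with a slow backflush to waste, if the manufacturer allows it.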